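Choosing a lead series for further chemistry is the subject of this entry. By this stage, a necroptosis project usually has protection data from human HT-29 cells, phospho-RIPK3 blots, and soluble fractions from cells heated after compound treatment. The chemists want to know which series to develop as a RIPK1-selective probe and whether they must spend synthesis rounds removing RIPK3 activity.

1. Obtain recombinant human RIPK3 kinase domain before ranking anything. Heated-cell samples cannot clear a series, because even GSK′872, which binds and inhibits purified RIPK3, leaves the endogenous curve on top of vehicle. The evidence is limited, so follow up any compound that reproducibly moves it.

2. Melt the domain with SYPRO Orange, diluting each lead threefold from 30 µM. Include vehicle and 30 µM GSK′872, whose shift in this format shows that binding is detectable.

3. Run a four-hour ADP-detection assay with 10 nM RIPK3 and 10 µM ATP, setting full inhibition with 1 µM GSK′872. Rank potency here, because apparent affinities from melts can be more than tenfold weaker.

4. Blot the heated-cell fractions for RIPK1, with GSK′481 as the control, to establish engagement in cells.

5. Leave phospho-RIPK3 out of the ranking, since upstream RIPK1 inhibition also removes it after TNF-driven stimulation.

6. Advance a series that engages RIPK1 and is negative in both purified RIPK3 assays, provided GSK′872 responded in each. Series that inhibit RIPK3 need further selectivity chemistry.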